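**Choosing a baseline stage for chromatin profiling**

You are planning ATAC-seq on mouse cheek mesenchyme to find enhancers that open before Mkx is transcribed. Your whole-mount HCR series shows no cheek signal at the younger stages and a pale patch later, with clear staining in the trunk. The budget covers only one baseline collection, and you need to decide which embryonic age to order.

**Likely difficulty.** The last blank stage may already express the gene. Fixed whole mounts can miss scarce RNA in facial mesenchyme, so enhancers that seem to open ahead of transcription could belong to an active locus. Trunk signal does not exclude this, and neither does a repeat with more concentrated probe.

**Remedy.** Redate expression by HCR on fresh-frozen sections before ordering.

1. Freeze morphologically staged, unfixed heads in OCT, including the ages that appeared blank.
2. Section the entire cheek serially at 12–20 µm.
3. Fix slides for about 15 minutes in cold 4% paraformaldehyde, take them through graded ethanol, and rinse in PBS.
4. Prehybridize, apply 4–16 nM probe, and detect it in a channel with little autofluorescence.
5. Compare neighboring sections from several embryos with no-probe controls, moving to younger ages until signal disappears.

Use the latest stage before signal appears on sections as the baseline.

**Caution.** Support for this effect comes from a different gene and is only qualitative. Measure the offset for Mkx instead of subtracting a standard interval.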